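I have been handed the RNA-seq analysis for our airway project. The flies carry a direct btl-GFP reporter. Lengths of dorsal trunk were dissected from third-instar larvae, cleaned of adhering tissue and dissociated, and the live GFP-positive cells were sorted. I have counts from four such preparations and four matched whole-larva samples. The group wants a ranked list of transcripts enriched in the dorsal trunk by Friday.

A hasty report would wrongly call these cells a mixture of tissues, simply because they were sorted on btl. That worry belongs to sorts from whole embryos. There the reporter also lights up midline, amnioserosa, lateral ectoderm and endoderm, and the machine collects anything bright enough, whatever its origin.

What went into our tubes, though, was cleaned dorsal trunk. The person dissecting had already chosen the tissue by its anatomy, and GFP only served to recover cells from it. Reporter activity elsewhere in the animal cannot contribute cells that were never in the suspension. I have no reason to request a second label or another enhancer.

I will therefore run the ordinary analysis. I will check library quality and replicate agreement, remove genes with very few reads, normalise the counts, and test sorted cells against whole larvae with preparation as a blocking factor. Then I will keep enriched genes at a 5% false discovery rate and rank them by log2 fold change. Friday's list can be headed "dorsal trunk enriched".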